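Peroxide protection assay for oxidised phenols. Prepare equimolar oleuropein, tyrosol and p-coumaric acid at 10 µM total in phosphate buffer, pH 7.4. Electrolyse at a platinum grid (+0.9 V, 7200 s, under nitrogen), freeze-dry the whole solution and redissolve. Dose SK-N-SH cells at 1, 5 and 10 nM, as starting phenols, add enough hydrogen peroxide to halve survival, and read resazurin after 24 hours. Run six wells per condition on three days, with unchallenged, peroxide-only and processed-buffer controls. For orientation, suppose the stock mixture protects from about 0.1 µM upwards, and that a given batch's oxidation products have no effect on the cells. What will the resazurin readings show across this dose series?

Resazurin is reduced to fluorescent resorufin by metabolically active cells, so protection appears as a signal above the peroxide-only control. Electrolysis may leave some phenols unoxidised, which raises the question of whether these could protect on their own. However, even with no conversion at all, the top dose would supply only 10 nM, about tenfold below where the stock mixture starts to work, and any oxidation widens that gap. With the products also inactive, nothing is present at a protective concentration. The readings at 1, 5 and 10 nM should all be roughly half the unchallenged value, matching the peroxide-only and peroxide-challenged processed-buffer controls within experimental scatter, with no dose trend.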